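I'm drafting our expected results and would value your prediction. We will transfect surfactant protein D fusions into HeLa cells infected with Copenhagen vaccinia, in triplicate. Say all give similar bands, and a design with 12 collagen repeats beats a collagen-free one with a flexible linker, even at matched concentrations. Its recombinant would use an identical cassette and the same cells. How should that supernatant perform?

All your evidence would come from before the gene changes location, while your prediction concerns what happens afterwards. A comparison at matched concentrations establishes which protein works better, but deliberately leaves out supply. Equal supply in a trial system doesn't guarantee equal supply in the final one, and a potent protein that is scarce can make a feeble supernatant.

Your similar bands would show only that the plasmids express equally. Projecting them onto the virus risks overstating the collagen design's output and discarding the more productive construct.

In this system the order can actually reverse. The 12-repeat fusions can express poorly from the genome, leaving the collagen-free linker design with much more active supernatant. Perhaps collagen domains are made badly when expression is concentrated in viral factories, but the cause is unknown, and the evidence is limited to one fusion partner.

Write that you tentatively expect better expression from the collagen-free design, and that you will build both viruses. Compare verified, titred stocks at the same multiplicity and harvest time, scoring the dilution that gives a fixed, unsaturated signal. Add a reducing immunoblot for a shared epitope: faint bands would mean low yield, while normal bands with little activity would suggest faulty function or assembly. State that reproducible activity per volume from these infections will determine your choice.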